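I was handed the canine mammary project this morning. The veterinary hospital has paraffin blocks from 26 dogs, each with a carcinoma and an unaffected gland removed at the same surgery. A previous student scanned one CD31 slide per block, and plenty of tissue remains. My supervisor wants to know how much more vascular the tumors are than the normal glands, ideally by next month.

A quick count of those scans could overstate the increase by shrinking the baseline. In human breast, most normal lobular capillaries can carry CD36 with no detectable CD31 or von Willebrand factor, while carcinoma vessels mostly carry CD31 alone. Switching to CD36 would just reverse the bias. Reports are mixed even in humans, so I must test coverage in dogs myself.

First, I'll confirm that my antibodies work on canine tissue. I'll then stain each block for CD36 and CD31 in separate channels on one section, adding vimentin to help exclude CD31-positive plasma cells. Controls without primary antibody will set the thresholds. I'll titrate CD31 on lobular capillaries, since bright large vessels say little about sensitivity.

Second, I'll outline intralobular, interlobular, and tumor stroma and sample each separately. Following CD31 hotspots could lead me straight past the capillary beds.

Third, I'll remove adipocytes by morphology, because they also express CD36.

Fourth, I need a pilot showing that CD36-only structures really are vessels. I'll look for red cells in single file, a laminin sheath, and continuity with CD31-positive vessels. This deserves the most care, since I can't assume canine macrophages are CD36-negative.

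Fifth, I'll count each vascular profile with either marker once, merging pericytes into their vessel.

Sixth, I'll calculate density as (CD36-only + CD31-only + double-positive vessels) / area. I'll also report each class's share, because phenotype could change while density stays level.

Finally, I'll find m = CD36-only vessels / all vessels for each tissue. CD31 alone inflates the tumor-to-normal ratio by (1 − m in tumor) / (1 − m in normal). I'll repeat this across plausible thresholds, as CD31 may be faint rather than absent. If m is near zero in both tissues, the old scans will have been adequate after all.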